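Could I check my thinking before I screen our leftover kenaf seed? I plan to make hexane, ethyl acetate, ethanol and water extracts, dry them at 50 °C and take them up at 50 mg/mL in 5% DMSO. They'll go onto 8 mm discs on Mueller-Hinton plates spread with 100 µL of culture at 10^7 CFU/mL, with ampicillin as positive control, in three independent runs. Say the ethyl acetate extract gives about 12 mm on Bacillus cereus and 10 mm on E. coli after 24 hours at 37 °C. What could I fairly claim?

Let's start by subtracting the disc. If those diameters include its 8 mm, we have a clear margin of 2 mm on B. cereus and 1 mm on E. coli, so we should ask whether anything besides kenaf could do that much.

Could it be the DMSO? We start at only 5%, and it dilutes as it enters the agar. Even neat DMSO usually gives little or no zone, so that is very unlikely, and a vehicle disc will document it. Leftover ethyl acetate is similarly unlikely once we dry to constant weight.

Then we have solubility. Seed extracts are oily, and some material will neither dissolve in 5% DMSO nor travel through agar. That could shrink zones enough to change the ranking of our four extracts, but it wouldn't create inhibition.

So we can fairly claim that the crude ethyl acetate extract shows modest in vitro growth inhibition of both tested strains, stating the disc size and mass loaded per disc. The larger B. cereus zone fits its lack of an outer membrane, although 2 mm between two strains doesn't establish Gram selectivity. To claim killing or compare potency with ampicillin, we would need MIC and MBC measurements.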